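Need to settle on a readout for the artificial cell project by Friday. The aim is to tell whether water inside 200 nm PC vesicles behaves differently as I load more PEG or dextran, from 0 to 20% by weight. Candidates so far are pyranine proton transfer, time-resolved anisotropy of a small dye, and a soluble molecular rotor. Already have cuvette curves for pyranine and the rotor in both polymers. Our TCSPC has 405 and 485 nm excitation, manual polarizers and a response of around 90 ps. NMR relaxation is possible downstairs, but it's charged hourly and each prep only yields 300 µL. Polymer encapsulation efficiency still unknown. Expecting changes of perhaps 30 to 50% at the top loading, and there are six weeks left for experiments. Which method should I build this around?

Build it around the rotor, though it mainly reports local friction. Rotors can bind membranes, so check before Friday that yours reads like buffer in polymer-free vesicles.

Encapsulation in PC vesicles can by itself roughly halve pyranine's proton transfer rate, probably through membrane contact. That rivals your expected effect and could vary with polymer loading, so you can't rely on cuvette curves or simple subtraction.

Run pyranine at 0, 10 and 20% as a more direct cross-check on water, and as your fallback if the rotor binds. Its decay is near your instrument response, so use the steady-state 440/510 ratio, exciting at 405 nm near pH 6. Use TCSPC to check for a long blue tail from bound dye. Small-dye rotation is too fast for easy anisotropy here, and NMR would mostly see external water.

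Spend week one measuring encapsulation with labelled polymer, or a flat result will be uninterpretable. Remove external dye, match osmolarity, and use polymer-free vesicles as the baseline for both probes.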